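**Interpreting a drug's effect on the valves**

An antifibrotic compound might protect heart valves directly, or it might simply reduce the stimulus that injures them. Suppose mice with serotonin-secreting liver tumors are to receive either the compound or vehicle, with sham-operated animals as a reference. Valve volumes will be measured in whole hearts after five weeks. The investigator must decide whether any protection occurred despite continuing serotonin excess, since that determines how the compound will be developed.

The decision requires a marker that detects the excess in untreated animals. Urinary 5-HIAA, although standard in patients, can sit near sham values in mice whose right valves are enlarging. Similar values under drug and vehicle could then conceal a real fall in serotonin. Peripheral blood may also miss the excess, probably because the lungs remove serotonin, and right ventricular puncture endangers the valves. Measure serotonin itself in urine as follows.

1. Allow for losing roughly a third of the animals to deaths, failed collections and imaging artifacts.
2. Place each mouse in its own metabolic cage for the 24 hours before termination, and freeze the urine without delay.
3. After thawing, centrifuge for ten minutes at 2,000 × g and 4°C, then acidify to pH 2–3.
4. Determine unconjugated serotonin by C18 HPLC with electrochemical detection, using standards from 50 to 5,000 nM. Concentrations are low, so establish the dilution and quantification limit beforehand with sham urine.
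5. Assay creatinine in the same sample and compute ln[serotonin (nmol/L) ÷ creatinine (mmol/L)].
6. Confirm that vehicle animals exceed concurrent shams, then compare drug with vehicle. Exponentiating a difference in means gives the fold change.
7. Plot individual values against tricuspid and pulmonary volumes, and verify that the left valves are spared.

Smaller valves with a persistently high ratio favor protection downstream of serotonin production, provided the confidence interval excludes an important fall. If the ratio drops too, reduced secretion or tumor burden may explain the benefit. A correlation across pooled groups does not establish a dose response.

This readout rests on narrow evidence, and other laboratories have had mixed results. Before relying on it, run serotonin and 5-HIAA together in a pilot and see which distinguishes your tumor-bearing mice from shams.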